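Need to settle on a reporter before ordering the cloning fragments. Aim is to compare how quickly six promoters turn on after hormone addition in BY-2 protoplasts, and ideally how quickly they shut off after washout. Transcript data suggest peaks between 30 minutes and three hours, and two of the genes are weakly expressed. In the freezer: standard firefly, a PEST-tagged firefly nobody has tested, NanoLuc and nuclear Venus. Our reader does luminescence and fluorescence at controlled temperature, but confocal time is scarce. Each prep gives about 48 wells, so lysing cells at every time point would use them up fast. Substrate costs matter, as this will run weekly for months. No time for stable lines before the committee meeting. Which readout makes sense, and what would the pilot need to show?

I'd use PEST-tagged firefly, read live, and test it against standard firefly before ordering. Live reading gives a whole curve from each well, luciferin is affordable weekly, and the shorter protein lifetime helps reveal shutoff. The risk is losing your two weak promoters, so design the fragments to fit either vector.

For the pilot, use an existing hormone-responsive promoter in both vectors if possible. Transfect in the morning and measure the same day, since an overnight rest can hide much of the induction, probably because luciferase accumulates without hormone. Start with 100 µl of cells per well in a white plate, rest them about six hours, and add 0.5 mM D-luciferin an hour before hormone, checking that paired wells agree at baseline. Read every five minutes for six hours at 25°C, integrating for one to two seconds, with a clear seal.

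The pilot needs to show the following:

- The rest gives clear induction. The best timing may differ with BY-2, your hormone or the PEST tag, so compare four, six and eight hours with overnight. Choose by separation of treated and mock wells relative to noise, rather than brightness.
- Weak signals stay several times above untransfected wells. Diluting the reporter DNA tenfold with carrier gives a rough stand-in until the weak promoters are cloned.
- The tag speeds up decay. Add about 100 µM cycloheximide and compare the two versions, hoping for a signal half-life of around an hour or less. Constitutive constructs will do for this.
- A constitutive control stays reasonably steady through hormone addition and washing.
- Washout lowers the signal relative to cells washed and returned to hormone. Keep luciferin in every wash, so that substrate loss doesn't mimic shutoff.

Six promoters with mock, continuous hormone and washout in duplicate take 36 wells, leaving 12 for controls. Compare time to half-maximal response across at least three preps, since first detectable signal favours stronger promoters. Expect light to lag behind the transcripts.

If the tagged version is too dim, use standard firefly for all six and measure shutoff by RT-qPCR. NanoLuc is worth considering only if the weak pair remain undetectable, because its stability obscures shutoff and its live substrates are expensive. Venus is a poor fit, given its persistence and the cells' autofluorescence in a plate reader.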